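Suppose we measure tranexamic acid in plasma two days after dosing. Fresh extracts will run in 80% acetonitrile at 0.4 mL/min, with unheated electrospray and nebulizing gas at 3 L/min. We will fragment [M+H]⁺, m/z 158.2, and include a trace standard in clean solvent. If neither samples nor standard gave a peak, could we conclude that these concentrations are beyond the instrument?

Suppression by plasma is the usual suspect, but it cannot explain losing a standard in clean solvent. Notice instead that we transform the molecule and watch for just one product. Reactive conditions can make others, leaving the expected one scarce. Heating amino ester derivatives with base to couple them, for example, can also create unwanted stereoisomers, probably by reversible proton removal.

Here the transformation is ionization, and the other product is the acetonitrile adduct. High gas and liquid flows favour it so strongly, probably through incomplete desolvation, that [M+H]⁺ can vanish. We might reject a capable instrument.

Scan a stronger standard through the column at 0.1 mL/min and 1.5 L/min nebulizing gas. Even maximum drying may leave the adduct dominant. If so, quantify with 199.3 → 95.1, which may lower the limit about sixfold, and verify accuracy there before remeasuring the samples.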